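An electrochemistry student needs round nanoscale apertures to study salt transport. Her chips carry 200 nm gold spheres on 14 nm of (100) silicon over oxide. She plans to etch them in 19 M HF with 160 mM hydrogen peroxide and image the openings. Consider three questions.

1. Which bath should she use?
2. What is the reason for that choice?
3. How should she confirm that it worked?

1. She should use about 20 mM peroxide in equally concentrated HF. Fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume provide this. The mixture is potentially lethal and demands full HF precautions.
2. Being HF-rich does not ensure round holes in ultrathin silicon. Her original bath supplies enough oxidant for gold to migrate sideways, cutting slits that can reach micrometers in length.
3. Because the supporting evidence is limited, she should examine wide SEM fields and check for circular oxide undercuts. Slits call for halving the peroxide at constant HF.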